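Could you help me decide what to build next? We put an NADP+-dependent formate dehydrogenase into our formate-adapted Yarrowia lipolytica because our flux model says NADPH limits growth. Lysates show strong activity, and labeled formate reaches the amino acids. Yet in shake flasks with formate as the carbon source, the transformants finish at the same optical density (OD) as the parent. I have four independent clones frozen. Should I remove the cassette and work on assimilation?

Keep the cassette until you have compared both strains under antioxidant protection. Formate inhibits respiratory complex IV, generating reactive oxygen species (ROS), and extra NADPH may raise ROS enough to cancel its benefit. Your model, lysates and labeling cannot reveal that cost. The evidence is narrow and labs report mixed results, so check your own strain.

1. Grow the parent and engineered strain, at least three independent clones each, with and without 10 mg/L butylated hydroxytoluene. Add it from a 1,000-fold acetone stock while vortexing, and match the acetone in controls. Lower the dose if it inhibits the parent.

2. Stay with flasks, include carbon-free controls and passage repeatedly, since reserves can support about two doublings.

3. From final biomass, calculate I = (treated engineered / treated parent) / (untreated engineered / untreated parent), with a confidence interval on the log scale. This is the deciding comparison. I must exceed one, and the treated engineered strain must beat the treated parent. Equal improvement means only general stress relief.

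4. Stain separate samples for 30 minutes with 20 µM dichlorofluorescin diacetate for ROS (excitation/emission 485/535 nm) and 200 nM MitoTracker Red FM for active mitochondria (581/644 nm). Normalize to OD, and use glycerol plus formate if cells are scarce. Masking predicts higher ROS and lower mitochondrial signal with the cassette, both reversed by protection.

5. Confirm any rescue another way, by inducing defenses with 10 µM menadione for six hours in preculture.

6. If growth improves, keep the cassette and overexpress cytosolic superoxide dismutase or glutathione reductase, choosing by growth and ROS. Recheck the combined strain, since individually protective enzymes can raise ROS together. Measure dry weight per formate consumed before claiming better yield.

If ROS stays high, the test is inconclusive. If it was never elevated, or falls without better growth, turn to in vivo enzyme flux, ATP supply or assimilation.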